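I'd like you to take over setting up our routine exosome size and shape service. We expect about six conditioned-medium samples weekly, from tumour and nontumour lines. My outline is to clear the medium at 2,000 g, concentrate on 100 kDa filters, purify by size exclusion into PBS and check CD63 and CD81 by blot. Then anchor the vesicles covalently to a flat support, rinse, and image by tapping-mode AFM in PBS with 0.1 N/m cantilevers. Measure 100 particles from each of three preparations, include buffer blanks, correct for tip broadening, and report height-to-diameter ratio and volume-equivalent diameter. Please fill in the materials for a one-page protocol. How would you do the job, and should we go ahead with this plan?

Working through the materials, I would use serum-free or vesicle-depleted medium, 100 kDa regenerated cellulose filters, a Sepharose CL-2B column and filtered PBS. For the support, I would take freshly cleaved mica, treat it with APTES vapour, activate it with glutaraldehyde and rinse. Vesicles would bind for roughly thirty to sixty minutes, followed by ethanolamine quenching and imaging with the 0.1 N/m silicon nitride levers, without ever drying.

Several worries fall away. Size exclusion removes the free amines and most soluble protein that would compete for coupling, and PBS adds none. Blanks reveal silane aggregates, and tip broadening is already corrected. The mild clearing spin leaves some larger vesicles, which limits the word exosome but does not invalidate the measurement.

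The harder question is whether the support treats every sample alike. A soft vesicle spreads as bonds form, to an extent set by its stiffness and accessible surface amines. Tumour and nontumour vesicles may differ in both, so identical spheres in suspension could give reproducibly different height-to-diameter ratios. Using the same chemistry throughout would not cancel this. Tip pressure adds further flattening that also depends on stiffness, and a width correction removes neither effect.

Volume-equivalent diameter only rescues the size if spreading conserves volume. Because a bilayer barely stretches, substantial flattening requires loss of internal fluid, so the flatter population would also appear smaller. Membrane area is more likely to be conserved, provided the vesicle remains intact.

I would go ahead on aminated mica at minimal stable force, with two changes. I would report area-equivalent diameter, calculated from the cap plus its base, and label the ratio as deformation on this support, referring requests for native shape to cryo-EM. I am confident that the original outputs risk confusing adhesion with shape, though less sure how much your lines will differ.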